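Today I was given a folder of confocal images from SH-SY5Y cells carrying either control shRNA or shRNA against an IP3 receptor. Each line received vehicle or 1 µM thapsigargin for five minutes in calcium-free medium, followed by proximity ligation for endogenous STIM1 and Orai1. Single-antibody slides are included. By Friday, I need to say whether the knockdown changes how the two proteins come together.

My instinct is to count dots, but these proteins cluster after store depletion. Dots can swell while their number stays put, so counting alone could miss the response.

I will collect count, integrated intensity and mean spot area (positive area divided by count) per cell, using one threshold per experiment and leaving large spots unsplit. Some labs see counts rise and others do not, and the reason is untested, so my controls must decide. Whichever measure most reproducibly distinguishes thapsigargin from vehicle in control cells becomes my primary readout before I open the knockdown images.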